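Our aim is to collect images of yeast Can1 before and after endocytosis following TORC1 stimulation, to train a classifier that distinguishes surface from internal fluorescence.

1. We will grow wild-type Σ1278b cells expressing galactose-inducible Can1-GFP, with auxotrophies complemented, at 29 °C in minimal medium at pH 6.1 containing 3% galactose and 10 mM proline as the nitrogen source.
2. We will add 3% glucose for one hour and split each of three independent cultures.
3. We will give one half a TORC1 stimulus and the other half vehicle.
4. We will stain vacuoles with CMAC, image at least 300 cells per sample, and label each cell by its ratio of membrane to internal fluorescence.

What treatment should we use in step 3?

Growth on proline keeps TORC1 activity low and the Npr1 kinase active, which restrains the adaptor Art1 and leaves Can1 at the surface. Ammonium is the obvious way to reverse that, and Σ1278b responds well to it. My hesitation is that the images will report where Can1 goes, and activating TORC1 does not guarantee that it moves. Efficient recognition by Art1 also depends on Can1 exposing a sequence in its N-terminal tail, which is favoured when it transports its substrate. Ammonium could therefore stimulate TORC1 perfectly well and still leave the two sets of images looking much alike.

Cycloheximide is another familiar trigger, but I am less sure of its effect in this strain and medium, and arresting translation could change the cells in ways a classifier might learn. Arginine supplies both requirements, since its uptake stimulates TORC1 and its passage through Can1 promotes the conformation that Art1 recognises. With the auxotrophies complemented, there are no amino acid supplements to trigger either process beforehand.

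I also need internal fluorescence to mean endocytosis. Newly made Can1-GFP in the endoplasmic reticulum, or sent directly from the Golgi to the vacuole, would count as internal too, but the hour in glucose should stop synthesis and largely clear that pool. Any effect of the carbon shift is shared by the vehicle half. Vacuolar acidity dims GFP, so the ratio may understate internalisation, but GFP resists vacuolar proteases well enough that it should stay visible, and loss from the surface moves the ratio in the same direction. CMAC emits in the blue and should contribute little to the GFP channel. Since each cell is labelled by its own ratio, cells that fail to respond will not be mislabelled by treatment.

I would use 5 mM L-arginine in step 3, with water as the vehicle, keeping glucose present and imaging after about three hours, when much of the signal should be vacuolar. Make the stock from the hydrochloride, because the free base could raise the medium's pH. I am confident this will supply both image classes, though less sure of the best timing.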